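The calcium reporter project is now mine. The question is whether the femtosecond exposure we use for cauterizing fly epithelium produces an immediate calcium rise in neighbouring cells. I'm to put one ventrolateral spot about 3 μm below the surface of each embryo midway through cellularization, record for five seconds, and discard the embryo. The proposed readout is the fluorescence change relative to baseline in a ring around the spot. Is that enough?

The depth catches my eye, because it would matter if these burns had to hold ectoderm against an invaginating mesoderm. In that job, people's practical experience is that anchors 2–5 μm below the surface resist for a while and then detach, so later movement can be mistaken for movement under restraint.

But my recordings last five seconds, midway through cellularization. Each is over well before the furrow starts pulling, and nothing in the readout requires tissue to be tethered. The burn serves only as the stimulus. How long it would have held during gastrulation has no bearing on the calcium response I record, so the proposed design answers the question.

I'll collect a baseline, fire at the specified 3 μm, and record the five seconds. As usual, I'll draw the ring over the neighbouring cells, subtract background and calculate (F − F₀)/F₀, with F₀ as the mean signal before exposure. Each embryo will contribute one trace, and I'll report the mean response and its spread across embryos.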